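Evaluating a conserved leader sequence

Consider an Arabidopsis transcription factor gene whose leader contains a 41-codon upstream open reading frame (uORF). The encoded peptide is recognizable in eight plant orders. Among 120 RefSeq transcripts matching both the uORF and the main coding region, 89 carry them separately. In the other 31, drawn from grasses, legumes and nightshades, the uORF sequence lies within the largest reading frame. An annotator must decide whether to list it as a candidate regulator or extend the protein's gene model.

Agreement among such distant plants seems to favour extending the model. However, genes with regulatory uORFs can also produce fused splice variants. The established regulator of S-adenosylmethionine decarboxylase appears fused in up to roughly a quarter of transcripts across flowering plants, and a rule based on taxonomic spread would discard it.

The appropriate measure is the fusion ratio, fused / (fused + separate), calculated from no fewer than ten transcripts and judged against known regulators. In plants, candidates at or above 0.3 are set aside, a boundary that preserves the known peptide-dependent families. Only one family supports the region near this boundary, so rescore known regulators whenever the database release changes.

Here the ratio is 31 / 120, or about 0.26. Regulators and N-terminal segments can both give such a value. The candidate may be left out of a conservative catalogue, but it should be recorded as ambiguous and tested. Frameshift its conserved region in a reporter, preserving the start and stop. Greater normalized activity per unit of mRNA than the native leader gives supports repression, whereas no change is inconclusive.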